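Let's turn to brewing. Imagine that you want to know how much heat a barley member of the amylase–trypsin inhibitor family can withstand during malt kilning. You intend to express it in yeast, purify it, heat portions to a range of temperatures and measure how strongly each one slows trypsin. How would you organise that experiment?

Start by showing that there is activity to lose. The wheat relatives 0.19, CM1 and CM3, made in Pichia SuperMan5, inhibit neither trypsin nor α-amylase, probably through misfolding. For barley, that is a risk to check, since heated and unheated samples would score alike. Titrate fresh protein beside a native grain preparation, with buffer and mock-purification controls. If only the native material inhibits, examine folding by circular dichroism before switching enzymes. If yours inhibits dose-dependently, the controls don't, and deliberate damage weakens it, go ahead with your temperature series.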